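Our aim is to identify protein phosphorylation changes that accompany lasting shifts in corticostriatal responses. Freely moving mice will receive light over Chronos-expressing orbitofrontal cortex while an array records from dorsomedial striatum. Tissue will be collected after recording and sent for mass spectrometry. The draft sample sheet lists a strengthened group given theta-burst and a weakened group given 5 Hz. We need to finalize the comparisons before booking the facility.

Most people would first contrast the two groups and call the differences markers of plasticity. Yet both labels are predictions from slices, which prove right in some awake preparations and wrong in others. In this pathway, neither treatment is likely to move responses appreciably from control levels. The protein list could reflect stimulation alone. Strong depression is more likely after several minutes at 60 Hz.

Support for this is limited, and results elsewhere are inconsistent, so a local pilot will determine the groups.

1. Assign mice to 5 Hz for 15 minutes, 60 Hz for five minutes, theta-burst, or time-matched test pulses only. For theta-burst, give ten repeats of ten bursts at about 10 Hz, each burst containing four pulses at 50 Hz.
2. Fix light power at a level giving dependable responses, usually 8–30 mW. Apply 15 ms test pulses at 0.2 Hz throughout a 30-minute baseline and a 30-minute follow-up.
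3. Take the peak-to-peak amplitude within 100 ms after each pulse. Retain electrodes whose baseline responses significantly exceed the amplitude in the 100 ms before it.
4. Express each one-minute bin as 100 × amplitude / mean baseline amplitude, and combine electrodes into one average per mouse.
5. Subtract the controls' change from each protocol's change, and calculate confidence intervals across animals.
6. Verify evoked spiking and monitor movement. To interpret flat responses, use 60 Hz as the positive control for depression. Cocaine at 20 mg/kg intraperitoneally can confirm acute enhancement, in mice excluded from tissue analysis.

We will label samples strengthened or weakened only when the recordings justify it, and compare their phosphorylation with that of controls. If only 60 Hz works, the study will address depression alone. Its markers will remain candidates, because the large pulse count and altered movement could also affect phosphorylation, and field potentials cannot distinguish synaptic change from altered cortical excitability.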